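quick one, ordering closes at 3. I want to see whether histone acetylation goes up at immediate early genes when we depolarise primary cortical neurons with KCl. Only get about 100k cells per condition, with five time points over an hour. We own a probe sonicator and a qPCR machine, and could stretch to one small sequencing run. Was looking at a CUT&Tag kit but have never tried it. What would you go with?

I'd order the CUT&Tag kit. It works comfortably with 100k cells, whereas ChIP with a probe sonicator would be difficult at that input. Add an H3K27ac antibody validated for CUT&Tag, H3K27me3 and IgG controls, and sodium butyrate. Check that the kit includes the secondary antibody and enough indexes.

Quiet the cultures overnight with 1 µM TTX and 100 µM APV, then add isotonic KCl buffer to a final 55 mM. Stagger the starts so that 0, 5, 15, 30 and 60 minutes finish together. Prepare nuclei directly from the wells on ice, with 5 mM butyrate in the harvest and antibody buffers, and use about 50k per reaction.

Three independent cultures give you 15 libraries, and 5 to 8 million read pairs each should fit a small run. Look at the enhancers as well as the promoters of Fos, Npas4 and Arc. Since it's your first go, practise on spare cells and confirm Fos induction by RT-qPCR before sequencing.

If sequencing is doubtful, or you only care about a few loci, buy CUT&RUN instead. It suits a qPCR readout better and is less affected by accessibility, which also rises at these genes.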